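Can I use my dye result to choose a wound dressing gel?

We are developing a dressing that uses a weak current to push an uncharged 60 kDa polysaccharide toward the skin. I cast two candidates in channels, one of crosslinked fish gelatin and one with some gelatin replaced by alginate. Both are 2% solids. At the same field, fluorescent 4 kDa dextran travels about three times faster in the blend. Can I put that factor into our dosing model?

Best answer: Not until you have run a dextran near 60 kDa in both gels. Your factor assumes that the two networks hinder a big molecule equally, but matching solids does not match pores. Even at 2%, crosslinked gelatin can carry a large dextran at about half the mobility of a small one, while an anionic blend can carry it half again as fast. That would put your factor out about threefold.

Run 4, 10 and 60 to 70 kDa neutral dextrans in your wound fluid substitute, with at least three channels per gel. Measure each gel's resistance R and get the field from E = IR/L, where I is current and L is channel length. Follow the front for equal times with the current on and off, then calculate μ = (v_on − v_off)/E. Divide blend by plain at each size, and give your model the ratio nearest 60 kDa.

The evidence for this reversal is narrow, concerns polyacrylate blends, and is mixed between labs. Alginate may behave differently, so plot mobility against size and see which way your own gels go.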